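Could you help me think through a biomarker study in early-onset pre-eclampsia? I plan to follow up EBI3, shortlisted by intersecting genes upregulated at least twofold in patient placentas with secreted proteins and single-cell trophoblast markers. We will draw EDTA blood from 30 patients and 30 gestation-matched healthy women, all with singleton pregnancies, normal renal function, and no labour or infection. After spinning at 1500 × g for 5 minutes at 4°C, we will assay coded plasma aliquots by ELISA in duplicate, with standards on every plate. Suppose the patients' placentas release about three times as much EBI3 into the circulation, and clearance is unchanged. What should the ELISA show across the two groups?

At steady state, plasma concentration equals release rate divided by clearance. Tripling placental release should therefore triple the placental contribution to plasma EBI3. If the study nevertheless gave a misleading result despite good standards and duplicates, the fault would lie in something those controls cannot see: where the protein came from, or how it behaves in plasma.

One possibility is a maternal source. Activated B cells, monocytes and dendritic cells can make EBI3, and pre-eclampsia is inflammatory. A background shared by both groups would compress the ratio, but it would have to equal the healthy placental contribution to reduce threefold to twofold. That is unlikely, because trophoblast expresses EBI3 abundantly and circulating levels rise well above non-pregnant levels during gestation. Excluding labour and infection further limits the leukocyte contribution. The short spin will leave some platelets, but these are not a recognised major source, and it removes most leukocytes.

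The other possibility is that native EBI3 reads differently from the recombinant standard. EBI3 also forms part of IL-27 and IL-35, and antibodies may recognise free and paired forms unequally. A constant difference in recovery would cancel in the ratio, so distorting it would require a large shift in molecular form between groups, which nothing here suggests. High pregnancy concentrations could exceed the standard curve, but this would ordinarily be visible, and serial dilution of pooled plasma will establish a suitable working range.

The ELISA should therefore show clearly higher EBI3 in the patients, averaging close to three times the level in gestation-matched controls, or slightly less because of non-placental background. Individual values may overlap, but the design should detect a difference of this size.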